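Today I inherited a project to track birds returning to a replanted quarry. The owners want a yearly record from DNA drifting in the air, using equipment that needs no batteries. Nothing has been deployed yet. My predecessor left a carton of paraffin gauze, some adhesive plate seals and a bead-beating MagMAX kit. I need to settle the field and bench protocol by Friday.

These supplies seem chosen to trap the most dust, but my list depends on what will extract and amplify. The seals are out, since they tend to produce bands of many lengths, and inhibitor removal or a different lysis time is unlikely to rescue them. Dry sterile cotton with DNeasy Blood & Tissue could give roughly double the taxa of paraffin gauze. I must buy both, because keeping MagMAX could throw that gain away.

I'll hang sixteen 7.5 cm squares on decontaminated steel rings for two days and store them at −20°C. Each gets extracted whole, with an hour's lysis, no beads and two 50 µL elutions, the first after a five-minute incubation. I'll run general vertebrate primers, adding mammal primers with a human blocker if the owners want other wildlife. I'll begin at 40 cycles, inspect a gel and pool triplicates.

Support for this pairing is slim, and paraffin interference is only a suspected explanation. My first outing will therefore compare equal-sized collectors, with kits assigned randomly, scored by wild bird taxa per collector.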